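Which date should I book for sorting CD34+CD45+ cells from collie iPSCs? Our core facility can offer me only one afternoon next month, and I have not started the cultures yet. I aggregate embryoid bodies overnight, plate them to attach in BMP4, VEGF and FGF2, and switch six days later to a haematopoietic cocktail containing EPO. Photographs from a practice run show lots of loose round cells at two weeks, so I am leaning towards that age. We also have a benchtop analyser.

Arrange for your cultures to be seven days past plating on that afternoon. At two weeks, you would probably have almost nothing to sort.

With dog cells on this protocol, the double-positive population shows up around days 6–7, when round cells are only beginning to lift off. It can be gone by day 9, although CD45+ cells persist. It feels wrong to harvest one day after adding the cocktail, but these progenitors are already forming by then. The loose cells in your photographs are probably mostly erythroid. Even trying days 9, 12 and 15 could miss the population entirely.

Here is how I would organise it.

1. Call plating day 0 and aggregation day −1.
2. Before your slot, use the analyser to stain for CD34 and CD45 on each of days 5, 6, 7, 8 and 9. Run floating and attached cells separately. Multiply viable cells per well by the double-positive fraction to compare yields.
3. Plate three batches, eight, seven and six days before the booking. Shift these dates if your pilot peaks elsewhere. The best batch should be about a day past its first round cells.
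4. At the day 6 feed, recover anything floating and put it back.
5. On sorting day, gently dissociate each batch's attached layer and combine it with its supernatant, unless the pilot argues against this. Both this and the previous step are untested precautions.
6. Gate on live singlets carrying both markers. CD34 alone admits endothelial-like cells, and CD45 alone admits more differentiated blood cells.
7. Put some sorted cells into methylcellulose and score them 14 days later. Expect mostly small erythroid colonies, consistent with primitive-like progenitors. These markers do not demonstrate definitive stem cells.

Do try to fit in the pilot, because the timing apparently comes from one line and sorted yields are not established. If numbers look low, set up extra wells, since extra days will cost you the population.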